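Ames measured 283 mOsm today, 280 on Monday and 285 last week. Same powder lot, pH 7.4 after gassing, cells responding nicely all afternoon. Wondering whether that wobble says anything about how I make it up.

Nothing is wrong with how I make it up. A spread of 280 to 285 mOsm is about 1% either way, normal for Ames and easily explained by osmometer repeatability and small differences in topping up. With pH at 7.4 and cells responding all afternoon, I'll keep the same routine.

If a batch ever lands more than about 10 mOsm from my usual value:

- I'll first rerun it alongside the 290 standard, to separate the instrument from the solution.
- If it's really low, I'll suspect excess water, powder left in the bottle or missing bicarbonate (1.9 g/L, worth roughly 40 mOsm).
- If it's really high, I'll suspect a short final volume or evaporation.

Today's batch is fine to use as it is.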